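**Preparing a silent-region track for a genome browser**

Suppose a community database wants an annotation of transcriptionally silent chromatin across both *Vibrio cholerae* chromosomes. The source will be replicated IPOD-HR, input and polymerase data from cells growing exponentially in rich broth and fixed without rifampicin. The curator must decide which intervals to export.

**Problem:** An export of enriched intervals alone can be incomplete. Some quiet, AT-rich stretches, many at H-NS sites, score continuously below zero in this species, though this may not hold for every strain.

**Fix:** Detect extended domains in both directions. Display each negative interval with its input depth, polymerase occupancy and replicate scores prior to polymerase subtraction. Accept it only when the replicates agree on depletion, input reads are plentiful and polymerase is scarce. Publish the positive domains as one track and the accepted negative domains as another, labelled as candidate silenced regions.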